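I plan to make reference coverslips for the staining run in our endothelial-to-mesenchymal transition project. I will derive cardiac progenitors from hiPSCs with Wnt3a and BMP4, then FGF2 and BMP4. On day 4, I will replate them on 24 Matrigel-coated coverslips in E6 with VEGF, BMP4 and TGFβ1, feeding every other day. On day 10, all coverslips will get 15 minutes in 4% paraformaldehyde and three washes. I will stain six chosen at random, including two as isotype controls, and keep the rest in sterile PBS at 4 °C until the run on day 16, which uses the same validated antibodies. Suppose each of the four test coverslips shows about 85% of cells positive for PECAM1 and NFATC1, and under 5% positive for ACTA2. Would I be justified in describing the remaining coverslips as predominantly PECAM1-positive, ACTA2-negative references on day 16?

Your claim rests on four coverslips speaking for eighteen that nobody will have looked at. All 24 come from one differentiation, get the same feeds and are fixed together, and you are choosing at random, so you cannot favor the healthiest-looking ones. Coverslips can differ in coating or seeding density, but if that mattered much here, four random picks would be unlikely to agree at about 85%. A stored one could also fall well short of that figure and still be predominantly positive.

Could the cells drift toward a mesenchymal state by day 16? In living cultures exposed to TGFβ1, six days could matter a great deal, although labs report mixed results on such drift. Yours are all fixed on day 10, however, and fixed cells cannot switch on ACTA2 or downregulate PECAM1. The later coverslips simply spend six more days in cold, sterile PBS. That is routine storage after paraformaldehyde, and abundant junctional and cytoskeletal proteins generally keep well over such a period. A little dimming would not turn a mostly positive monolayer into a negative one.

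As for the staining itself, the two isotype controls will reveal whether nonspecific antibody binding is inflating the positive count. A low ACTA2 count would mean little with an untested antibody, but yours are validated, and widespread PECAM1 with NFATC1 independently fits the endocardial-like cells this protocol is meant to produce. You will use those same antibodies on day 16, so there is no change of clone to bring a different sensitivity or fixation requirement. Another differentiation might give other percentages, but you are describing only this batch.

So yes, with that result you would be justified in calling the remaining coverslips predominantly PECAM1-positive, ACTA2-negative references. I am confident of that description, although the exact percentages will vary a little between coverslips. Staining more beforehand would use up references while telling you very little, so go ahead as planned.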